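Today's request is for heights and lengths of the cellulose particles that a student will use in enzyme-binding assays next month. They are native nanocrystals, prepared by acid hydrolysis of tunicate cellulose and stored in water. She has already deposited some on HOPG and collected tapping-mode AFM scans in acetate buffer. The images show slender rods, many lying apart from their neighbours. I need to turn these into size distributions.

The usual approach is to measure straight from the graphite scans, and its weakness is that a support can alter the apparent shape while leaving the height believable. I remember that this happens with enzymatically synthesised p-nitrophenyl cello-oligomers, the short-chain cellulose II material. Those look like soft, badly tracked circles on graphite and need mica to appear as rigid sheets.

Her particles, though, are native nanocrystals cut from tunicate cellulose. They are not assemblies of short labelled chains, graphite holds them well, and rods are the shape I expect. I have no reason to change the support or repeat the deposition.

I will flatten the images with the particles masked and confirm that trace and retrace match. Then I will pick rods that lie alone and entirely within the frame, read their heights from several cross-sections, and measure their lengths along the long axis. Height will be my measure of thickness, because the tip broadens apparent widths. She will get both histograms, with the particle count and imaging conditions.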